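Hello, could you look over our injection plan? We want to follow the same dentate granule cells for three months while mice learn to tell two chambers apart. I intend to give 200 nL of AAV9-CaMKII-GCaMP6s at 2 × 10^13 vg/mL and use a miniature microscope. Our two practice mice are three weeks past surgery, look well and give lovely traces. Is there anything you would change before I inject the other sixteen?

Yes, I would switch to GCaMP6f, even though you will detect fewer small events. That much GCaMP6s in granule cells can make mice epileptic, as can jGCaMP8s, while GCaMP6f rarely does. Looking well at three weeks means little, because seizures usually peak at six to eight and are easily missed. First run implanted mice at several dilutions for all three months, then adopt the lowest usable dose. The evidence is still preliminary, so check with 24–48 hours of weekly EEG, EMG and video, including GFP controls. Start monitoring your practice mice now.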